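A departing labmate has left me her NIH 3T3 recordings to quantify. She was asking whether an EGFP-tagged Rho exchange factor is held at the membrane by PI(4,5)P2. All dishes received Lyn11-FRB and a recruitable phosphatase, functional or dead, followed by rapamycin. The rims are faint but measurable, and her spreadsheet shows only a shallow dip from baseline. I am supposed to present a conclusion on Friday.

How deep could that dip have been? With L = 100 × M/(M + C), for mean membrane and cytosolic fluorescence, even free EGFP scores above zero. Supposing it scores 18 and these faint rims score 24, total release leaves 100 × 18/24, or 75%.

The rims might be faint because of Lyn11-FRB itself. Every dish had it, so the dead enzyme cannot tell me, and her baseline correction removes the clue. I need fresh cells expressing the factor by itself, with anchor, and with everything, plus an EGFP dish. I'll hold expression, DNA amount and timing constant and compare L without rescaling. Nobody knows how common this interference is, so I won't assume it.

I also need depletion that works without the anchor. I'll express constitutively active 5-phosphatase IV for around 14 hours, with inactive-enzyme and factor-only controls. Sister dishes must lose membrane PI(4,5)P2 reporter and keep phosphatidylserine reporter. Displacement by active enzyme alone would favor lipid dependence, though perhaps indirectly. On Friday I'll call the question open.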